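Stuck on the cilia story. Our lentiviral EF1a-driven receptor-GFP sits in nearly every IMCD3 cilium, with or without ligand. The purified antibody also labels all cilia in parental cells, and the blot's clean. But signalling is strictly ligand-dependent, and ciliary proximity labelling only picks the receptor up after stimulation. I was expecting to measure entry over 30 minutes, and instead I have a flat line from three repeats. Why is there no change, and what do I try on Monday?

My best bet is that two artefacts are agreeing with each other: EF1a overexpression forces the receptor into cilia without ligand, and the antibody recognises something else there. Both would look like permanent residence, so neither confirms the other. Purification and a clean blot don't validate staining in fixed cells, and one band can hide a second protein of similar size. Your proximity labelling fits regulated entry, although ligand-dependent signalling alone doesn't require it.

On Monday, stain parental cells with and without ligand, and start a CRISPR knockout, using siRNA with qPCR confirmation for an earlier hint. If ciliary staining survives a verified knockout, drop the antibody for imaging. Peptide blocking won't settle this, because it also blocks cross-reactive binding.

Meanwhile, reanalyse your three repeats for background-subtracted GFP intensity per unit cilium length, since percent positive can hide a severalfold rise. Draw masks on an independent ciliary marker and split the cells by total expression. A response only in the dimmest cells points to overexpression, and sorting those gives you a stopgap.

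The lasting fix is an endogenous mNeonGreen or HA knock-in. If it's dim, use tandem copies of the tag, since raising expression could flatten the response again. The fallback is low-copy expression from a weak promoter such as truncated CMV, ideally in the knockout. Check that the tagged receptor still signals, because a C-terminal tag can disrupt ciliary export. Serum-starve for 24 hours, then sample at 0, 5, 15, 30, 60 and 120 minutes alongside vehicle, measuring about 100 cilia per point. Include the conditions that worked for proximity labelling. Report unlabelled cilia as "not detectable", since a faint pool could remain.

If the staining disappears in the knockout and the knock-in is also constitutively ciliary, the receptor probably lives there. Ligand may then change its partners or its accessibility to labelling, or speed up entry and exit together. To test turnover, bleach the whole cilium and compare recovery with and without ligand.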